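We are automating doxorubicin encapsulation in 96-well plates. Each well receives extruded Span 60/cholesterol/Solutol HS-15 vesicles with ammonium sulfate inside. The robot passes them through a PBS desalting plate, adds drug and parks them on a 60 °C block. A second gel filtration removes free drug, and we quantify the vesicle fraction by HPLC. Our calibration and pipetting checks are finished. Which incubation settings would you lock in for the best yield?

Switch off the block and equilibrate the first desalting plate with 0.1 M Tris, pH 9.0. Then incubate under foil at room temperature for about an hour. Heating suits rigid liposomes, but your vesicles admit doxorubicin without it and appear to lose their driving gradient when hot. Replacing PBS should raise measured entrapment around twofold, likely because more drug is uncharged. Reserve wells for vesicles with Tris on both sides, since part of your HPLC signal will be gradient-independent uptake. Support for these settings is modest, so check them against your current program.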